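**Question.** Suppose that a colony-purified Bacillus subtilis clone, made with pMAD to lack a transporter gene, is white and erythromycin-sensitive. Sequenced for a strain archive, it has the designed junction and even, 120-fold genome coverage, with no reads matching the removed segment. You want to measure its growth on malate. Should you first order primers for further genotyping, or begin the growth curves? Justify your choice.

**Model answer.** The experiment depends on a gene being absent from the entire cell, which evidence about one locus or a vector marker cannot establish. During pMAD deletion, some clones acquire the target at another position by an unknown route. If expressed, such a copy could sustain growth and make the transporter seem unnecessary. This is why a PCR within the deleted sequence is normally required.

A displaced copy stays hidden only while the rest of the genome goes unexamined. Here, deep sequencing has sampled the DNA regardless of its position. A copy anywhere would have contributed reads matching the removed segment, and there are none.

Further genotyping would repeat a question already answered. Begin the growth curves, with the parent alongside.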